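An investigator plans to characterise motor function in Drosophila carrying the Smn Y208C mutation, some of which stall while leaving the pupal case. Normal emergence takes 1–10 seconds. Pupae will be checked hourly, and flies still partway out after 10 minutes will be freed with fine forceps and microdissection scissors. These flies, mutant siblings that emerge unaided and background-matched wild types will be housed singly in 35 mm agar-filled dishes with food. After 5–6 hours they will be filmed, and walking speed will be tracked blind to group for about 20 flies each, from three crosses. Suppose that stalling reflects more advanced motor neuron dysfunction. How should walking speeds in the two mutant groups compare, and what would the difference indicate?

I'll compare the timescales first. With hourly checks, a stalled fly is trapped for roughly 10–70 minutes, against seconds normally. Could that exhaust or dry it? Flies generally tolerate many hours without food or water, and these then get 5–6 hours on moist agar with food, so lasting depletion seems unlikely. The delay may leave wings unexpanded, but that should affect level walking only modestly.

Next I wonder about injury from the rescue, since only one group receives it. The case is already open and the cuts are into dead puparium, away from the fly. To shift a group of 20 substantially, damage would have to be common, and torn legs or leaking haemolymph should be visible under the microscope. I would record those, along with any bent legs, and could bound the handling effect by freeing some wild types as they begin to emerge.

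I expect the assisted mutants to walk more slowly than their unaided siblings, with wild types probably fastest. Provided the gap holds among flies with intact legs, it would indicate that stalling marks a more severe, persistent motor impairment within the same genotype. That fits more advanced motor neuron dysfunction, although speed alone cannot separate nerve from muscle.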